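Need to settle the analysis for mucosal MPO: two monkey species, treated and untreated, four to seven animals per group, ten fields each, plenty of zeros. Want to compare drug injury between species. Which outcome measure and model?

I'd use MPO-positive cells per square millimetre of mucosa, analysed by negative binomial regression with the animal as the unit. Sum the counts and evaluable area across each animal's ten fields, then fit species, treatment and their interaction, with log area as an offset. In R, that is glm.nb(count ~ species * treatment + offset(log(area))), from MASS.

The interaction answers your question by comparing the fold increase with treatment between species. Report each species' fold change and their ratio, with 95% intervals, and plot every animal. With groups this small, use a parametric bootstrap for the test. Only large differences will be detectable, so a nonsignificant interaction won't establish equal injury.

Summing should remove most zeros, and the model accommodates the rest without zero inflation or added constants. If an entire group is zero, fold changes become unstable, so use weakly informative Bayesian priors and emphasise absolute differences from each species' untreated group. Those are worth reporting anyway if baselines differ. Healthy African green monkey colon, for example, can hold many MPO-positive cells while rhesus has almost none, so a higher count in one species needn't mean more injury.

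If cells merge too much to count, use each animal's percentage positive area, square-root transformed, in a linear model with the same terms. Either way, score blind and check against H&E injury grades, because MPO mainly measures neutrophils and can miss erosion with few of them.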